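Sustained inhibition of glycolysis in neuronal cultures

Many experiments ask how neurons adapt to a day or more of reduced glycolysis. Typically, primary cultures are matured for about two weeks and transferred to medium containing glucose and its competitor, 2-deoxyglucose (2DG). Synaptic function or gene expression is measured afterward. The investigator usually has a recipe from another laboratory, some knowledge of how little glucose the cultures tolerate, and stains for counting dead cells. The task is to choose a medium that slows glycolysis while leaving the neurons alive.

The choice that needs most care is the absolute glucose concentration. Because the sugars compete, recipes with equal ratios appear interchangeable. Yet at one glucose to two 2DG, death over two days tends to rise as both are reduced. A 10/20 mM mixture can leave survival unchanged where 1/2 mM, with a tenth of the inhibitor, is harmful. Tolerance of low glucose alone gives no assurance of tolerance with 2DG present.

A possible, untested reason is that survival requires some minimum glucose flux. Under simple competition,

v = Vmax × G / (Km + G + Km × D/Ki),

where Vmax is maximal flux, G and D are the glucose and 2DG concentrations, and Km and Ki are their half-saturation constants. The ratio fixes flux only if the lone Km is negligible, and transporter Km values are millimolar. A small glucose supply is also used up sooner.

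Establish the conditions in five steps.

1. Test every intended glucose concentration without 2DG for the full exposure.
2. Hold the ratio constant and vary the amounts, using 10/20, 5/10, 2/4 and 1/2 mM. Match each with a control containing equal glucose and mannitol in place of 2DG.
3. Calculate death as propidium iodide-positive nuclei divided by Hoechst-positive nuclei. Compare mixtures with their own controls across independent preparations.
4. Select a mixture causing no excess death and confirm it in a time course that outlasts the experiment. If cells die, try more glucose instead of diluting both sugars.
5. Demonstrate inhibition in the selected medium, for instance by a reduced NADH/NAD+ ratio after about two hours. Effective inhibition need not kill.

This guidance rests on limited evidence at one ratio in mouse hippocampal cultures in supplemented Neurobasal, and very low glucose may itself contribute to death. Trust the direction more than any cutoff. Repeat the titration when density, medium volume, glial content or alternative fuels change. The concentrations are not established for acute treatments, slices, other cell types or animals.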